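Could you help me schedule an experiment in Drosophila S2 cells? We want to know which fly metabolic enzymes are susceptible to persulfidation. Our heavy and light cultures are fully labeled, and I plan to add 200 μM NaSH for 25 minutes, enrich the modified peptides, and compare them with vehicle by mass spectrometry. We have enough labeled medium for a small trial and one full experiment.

Spend the trial on choosing the donor. Compare your NaSH pulse and 200 μM Na₂S₄ for 30 minutes, each against vehicle.

Polysulfide modifies reduced thiols directly, whereas sulfide cannot. A short sulfide exposure can leave nearly every measured site unchanged in cells where polysulfide, or hours of slow release, lifts the majority. That expectation rests on one human line, HEK293, and experience elsewhere is mixed. Sulfide salts do raise total persulfidation in some cells after 1 to 24 hours. The cause of the difference has not been tested, so you need to check S2 cells yourself.

Divide each enriched cysteine peptide's treated/vehicle ratio by the median ratio of non-cysteine peptides in the unenriched input. Centering the eluate would hide a widespread rise. If both donors look flat, examine the reagents, enrichment, and normalization. If only NaSH does, its lack of detectable effect is probably real.

Since you want susceptible enzymes, make Na₂S₄ the main treatment once it passes, and run four replicates with label swaps.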